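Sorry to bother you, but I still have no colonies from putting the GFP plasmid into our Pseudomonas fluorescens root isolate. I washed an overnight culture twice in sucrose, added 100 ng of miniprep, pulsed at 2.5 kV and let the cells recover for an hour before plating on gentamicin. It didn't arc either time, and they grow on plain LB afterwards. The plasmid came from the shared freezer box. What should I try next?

Check the plasmid first, because your method sounds fine and it may not replicate in Pseudomonas. These are the causes I'd consider, in order.

1. The plasmid is unsuitable or mislabeled. Find its map or get it sequenced. You need an origin such as pBBR1, pVS1 or RK2, since pUC or p15A alone won't work. Many gentamicin GFP constructs are mini-Tn7 delivery vectors, which need a transposase helper such as pTNS2.
2. Your isolate restricts the DNA or takes it up poorly. Use 500 ng, wash three times in 300 mM sucrose, and concentrate about 5 mL of culture into 100 µL. Use a 2 mm cuvette at 2.5 kV, and recover for two to three hours. Keep everything at 28°C, since many isolates struggle at 37°C.
3. Selection is too strong. Plate untransformed cells on 5, 10, 20 and 30 µg/mL gentamicin, and use the lowest concentration that stops growth.

To separate these, electroporate your plasmid and a proven Pseudomonas vector into both your isolate and an easy strain such as P. putida KT2440, plating all the cells. If only the proven vector works, replace your plasmid. If both work only in KT2440, the isolate is the obstacle, and I'd switch to mating a mobilizable vector in from E. coli S17-1, which often gets past restriction.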